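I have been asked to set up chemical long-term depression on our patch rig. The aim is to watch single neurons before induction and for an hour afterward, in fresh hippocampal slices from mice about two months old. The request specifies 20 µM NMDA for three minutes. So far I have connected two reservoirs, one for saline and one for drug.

What actually ends those three minutes? Closing the valve leaves NMDA in the tissue, and depolarization relieves magnesium block, which probably keeps current flowing. With rinsing alone, I could lose some neurons to irreversible depolarization.

I therefore need a third reservoir holding 100 µM APV to block the receptors. I will run it for five minutes, starting at the slice exactly when NMDA delivery stops, which should preserve the depression. All solutions get 1.3 mM magnesium and 1 mM ascorbate. These settings aren't proven optimal, so I'll check that resting potentials recover and hold.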